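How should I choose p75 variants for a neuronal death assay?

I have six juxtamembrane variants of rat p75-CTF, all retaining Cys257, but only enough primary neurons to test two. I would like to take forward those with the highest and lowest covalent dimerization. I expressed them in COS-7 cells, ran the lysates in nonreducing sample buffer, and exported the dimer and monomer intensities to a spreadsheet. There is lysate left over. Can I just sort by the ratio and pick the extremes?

**Best answer**

Look at the whole lanes before spending any neurons. With no reductant, p75-CTF can run as a heavy smear with a weak monomer band, probably through aggregation. Your denominator may therefore be too small, and your top variant could simply be the one that loses the most monomer.

Rerun the lysates in SDS buffer containing 1% β-mercaptoethanol. The Cys257 link within the transmembrane segment can survive this dose while the smear clears, whereas the routine 5% may cost you the dimer. Ideally, use lysates made cold with protease inhibitors and 10 mM iodoacetamide, although thiol blocking alone is no guarantee against smearing.

No reported titration backs the 1% value, so check one lysate at 0%, 1% and 5% with blank lanes between them. Go lower if you lose dimer, or a little higher if smear lingers. Verify that the roughly 50 kDa band disappears with full reduction and in C257A.

Then give every variant identical heating and time in buffer, calculate dimer divided by monomer, and choose your two from that relative ranking.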